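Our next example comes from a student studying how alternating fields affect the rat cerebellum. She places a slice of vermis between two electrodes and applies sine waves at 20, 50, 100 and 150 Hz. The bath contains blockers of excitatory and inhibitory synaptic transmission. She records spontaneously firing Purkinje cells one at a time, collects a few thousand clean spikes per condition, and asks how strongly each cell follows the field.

Now, you may remember that cerebellar stimulation can defeat the ordinary phase-locking value. That happens when a spike train has two peaks half a cycle apart, probably because the neuron pools input from oppositely oriented Purkinje cells. In the thalamus, we would score doubled phases as well to avoid the cancellation.

But look at what is in her bath. With synapses blocked, each spike train reflects one cell, with one orientation, responding directly to the field. One half-cycle pushes it toward firing and the other pushes it away. Nothing converges, so the usual measure is the right one.

She should convert spike times to phases θ, look at the histograms as always, and calculate PLV = |mean(exp(iθ))| for each cell and frequency. Because Purkinje cells fire rhythmically, she should estimate chance from her own trains, using false cycle lengths unrelated to the stimulus or its harmonics. Then she plots each cell's PLV against frequency. If a value is low, she can read it as weak locking.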